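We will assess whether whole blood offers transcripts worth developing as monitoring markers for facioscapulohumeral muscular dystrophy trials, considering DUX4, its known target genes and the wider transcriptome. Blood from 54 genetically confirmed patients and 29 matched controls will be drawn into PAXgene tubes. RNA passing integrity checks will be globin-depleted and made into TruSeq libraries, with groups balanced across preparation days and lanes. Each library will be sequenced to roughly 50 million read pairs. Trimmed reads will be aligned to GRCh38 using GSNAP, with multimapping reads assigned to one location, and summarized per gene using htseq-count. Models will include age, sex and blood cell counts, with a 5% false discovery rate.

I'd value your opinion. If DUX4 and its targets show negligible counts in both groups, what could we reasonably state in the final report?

DUX4 is transcribed from the last unit of the D4Z4 repeat array and has near-identical copies elsewhere. Its reads therefore map ambiguously, and htseq-count normally discards reads flagged as multimapping, even if only one location is reported. Could that hide a useful signal? It could hide some DUX4 reads, so that count alone says little. However, DUX4 is scarce even in affected muscle, and its activity is usually read through its more abundant targets. Several, including ZSCAN4 and LEUTX, map well enough to be counted. A mapping problem at D4Z4 would not silence them, and 50 million globin-depleted read pairs give ample opportunity to detect usable expression.

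You could reasonably state that the DUX4 target signature was not appreciably detected in whole blood from 54 patients or 29 controls, and offers no promising monitoring marker by this method. Report DUX4 itself as not detected by standard gene-level counting. This finding applies to blood and leaves expression in muscle open, while the wider transcriptome comparison will stand on its own results.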